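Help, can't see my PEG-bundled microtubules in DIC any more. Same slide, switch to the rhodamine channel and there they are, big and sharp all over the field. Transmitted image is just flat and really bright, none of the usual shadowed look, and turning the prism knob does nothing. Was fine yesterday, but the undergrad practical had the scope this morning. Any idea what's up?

Most likely the polariser or analyser has been pulled out of the light path, or one has been rotated so they are no longer crossed. That gives exactly this bright, flat image with a prism knob that does nothing. Check the analyser first, since people remove it to get brighter fluorescence. It is usually a slider behind the objective or a position in the filter turret. Then check that the polariser on the lamp side of the condenser is swung in.

If both are in, cross them properly. Slide out the objective prism, set the condenser to brightfield and rotate the adjustable polariser until the field is as dark as it gets. If it never darkens, one of the two is still out of the path.

Next, push the prism fully home and turn the condenser to the DIC position matching your objective, as the class may have left it on brightfield or phase. Focus on the bundles in rhodamine, switch back and reset Köhler illumination, with the condenser aperture mostly open. The knob should now take the background through a dark minimum, and your bundles should show best just to one side of it.

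If it still won't work, ask whoever ran the practical whether they put any sliders away for safekeeping. Once it's back, tape a photo of the correct positions beside the scope.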